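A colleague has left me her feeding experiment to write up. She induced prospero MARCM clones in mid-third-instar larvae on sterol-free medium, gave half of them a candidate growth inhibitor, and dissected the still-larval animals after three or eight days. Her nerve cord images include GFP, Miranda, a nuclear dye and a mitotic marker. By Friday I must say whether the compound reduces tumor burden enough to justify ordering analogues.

Ordinarily I would threshold GFP and divide treated volume by vehicle volume, but that confuses having fewer cells with having fewer labelled cells. Eight days into this kind of chase, many mutant neuroblasts look quiescent and have lost GFP while retaining Miranda. If the compound changes that tendency, it could seem to remove tumors that are still there.

I will instead segment whole cords on Miranda, nuclear signal included, and count all members of each adjoining set of supernumerary neuroblasts. Isolated cells at normal sites, judged against equally old larvae on the same medium, stay out. My effect size becomes mean tumor neuroblasts per treated cord divided by the vehicle mean.

Afterward I will score the proportions that are green and mitotic, separately by arm and day. The vehicle's labelling cannot be used to correct the treated arm.

This way of assigning cells is unproven by lineage tracing, so I will compare it with GFP on day three and request uninduced cords. My recommendation will rest on the Miranda ratio.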